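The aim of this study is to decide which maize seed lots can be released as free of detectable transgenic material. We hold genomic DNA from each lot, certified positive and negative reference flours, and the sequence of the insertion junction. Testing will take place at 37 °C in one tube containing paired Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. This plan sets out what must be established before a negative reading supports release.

A negative reading is informative only if the primers support exponential amplification. Our main acceptance criterion is therefore that each primer's 3′ overhang, the portion between the Cas9 sites, has a nearest-neighbor melting temperature (Tm) above 50 °C by itself.

We will not accept whole-primer Tm as evidence. Klenow appears unable to remove the distant Cas9, so initial copies terminate at its border and present only the overhang's binding site. Gene 32 protein further reduces that duplex's stability. An apparently sound primer pair could thus copy only linearly and clear a contaminated lot.

First, we will select guides on opposite strands, 100–250 bp apart across the junction, with outward PAMs. Each primer will comprise a 5′ nicking-site tail, the flap complement from protospacer position 16 to the PAM-distal position 1, and an overhang continuing along that strand for roughly 15–25 bases. Flap segments at 40–56 °C will need no adjustment.

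Second, we will diagram both initial copies, ending each at the opposite protospacer's inner edge, and verify the criterion using only bases that can still pair.

Third, samples will receive 15 minutes with guide-loaded Cas9 and 90 minutes of amplification. Each primer will be at 50 nM, and gene 32 protein at 8 µM, four times the usual 2 µM because the input is genomic.

Fourth, we will score signal from capture and reporter peptide nucleic acid probes against the amplicon's center, since scarce template favors primer dimers. A gel doublet separated by about 20 bp is acceptable.

Release will require a negative lot, detection of the positive reference diluted to our decision limit, and no specific product from negative-reference or Cas9-free controls. The Tm criterion is empirical, so changed enzymes or temperatures will prompt an overhang length series. Performance on heavily degraded DNA is unknown, and such extracts will be reported as inconclusive.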